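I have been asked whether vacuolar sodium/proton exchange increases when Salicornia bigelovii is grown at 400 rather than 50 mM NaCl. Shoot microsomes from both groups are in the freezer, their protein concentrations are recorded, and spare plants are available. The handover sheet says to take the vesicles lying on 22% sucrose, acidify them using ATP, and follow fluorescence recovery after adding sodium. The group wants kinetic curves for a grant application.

Those curves depend on which membranes reach my cuvette. Tonoplast from these shoots has an estimated density of 1.11–1.13 g/mL, equivalent to 26–31% (w/w) sucrose. A 22% layer is only about 1.09 g/mL, so most would pass through, leaving me to fit kinetics to a possibly unrepresentative minority. I need to find the tonoplast in each treatment first.

1. I will measure sap osmolality in the spare plants and match the grinding buffer with sucrose. EDTA and magnesium must stay constant, since attached ribosomes make endoplasmic reticulum heavier.
2. I will spin fresh microsomes on continuous 20–45% sucrose gradients at 100,000 × g and 4°C for about 14 hours.
3. I will take twelve equal fractions and read their sucrose weight percentage, w, by refractometer. Density at 20°C is about 0.998 + 0.0038w + 0.000017w² g/mL.
4. I will blot them all for V-ATPase, P-type H⁺-ATPase and PsbA to place tonoplast, plasma membrane and thylakoids, adding endoplasmic reticulum and mitochondrial markers. Plasma membrane particularly worries me because it has its own sodium/proton exchanger.
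5. I will work out each fraction's share of the total tonoplast marker alongside its activity per milligram. Then I can pool the peak, or collect between steps just lighter and denser than it, covering both treatments.
6. I will avoid carbonate and urea, which open vesicles and disable pumps. Before testing sodium, I want to see quenching that bafilomycin prevents and ammonium reverses.

That last check matters because the density estimate rests on the positions of marker proteins, with pumping untested. My own readings will overrule it.

If the deadline prevents calibration, I can try 23% over 33% sucrose for two to three hours at 100,000 × g and take their interface. This is untested, so I would assay the upper band and pellet as well before starting any kinetics.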